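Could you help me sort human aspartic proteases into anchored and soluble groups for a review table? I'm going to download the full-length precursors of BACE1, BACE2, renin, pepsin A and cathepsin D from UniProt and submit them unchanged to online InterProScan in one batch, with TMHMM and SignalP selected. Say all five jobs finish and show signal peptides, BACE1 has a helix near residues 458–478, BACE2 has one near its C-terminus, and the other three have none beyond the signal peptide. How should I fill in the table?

You can fill it in straight from that output.

Practical experience with BACE-family proteases is that the online service, as it stood around 2013, left out terminal transmembrane helices when a query was identical to a UniProt entry. Anchored proteins then looked soluble. In the batch you describe, however, BACE1 and BACE2 go in exactly as UniProt holds them and come back with their C-terminal helices. Your setup is reporting the very segments that an affected one omits, so the other three results can be read normally.

1. Give each protein a row, with columns for accession, length, signal peptide, catalytic domain, transmembrane helix and predicted class. Copy the coordinates from the report, using precursor numbering throughout.

2. Enter the N-terminal signal peptides in their own column. If a predicted helix overlaps one, do not count it as an anchor. Signal peptides have a hydrophobic core that a helix predictor can pick up, but they are cleaved from the protein.

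3. Locate each remaining helix relative to the protease domain. In BACE1 and BACE2 it lies beyond that domain, toward the C-terminus, which supports anchoring.

4. Classify the proteins with no such helix as predicted soluble. They qualify because TMHMM will have run on their complete sequences and found no anchor. This class covers both secreted enzymes and those inside compartments such as the lysosome.

5. In the legend, give the InterProScan version, the date of the run and the predictors selected, and say that the classes are predictions from sequence.

With the results you suppose, list BACE1 and BACE2 as predicted membrane-anchored, and list renin, pepsin A and cathepsin D as predicted soluble.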